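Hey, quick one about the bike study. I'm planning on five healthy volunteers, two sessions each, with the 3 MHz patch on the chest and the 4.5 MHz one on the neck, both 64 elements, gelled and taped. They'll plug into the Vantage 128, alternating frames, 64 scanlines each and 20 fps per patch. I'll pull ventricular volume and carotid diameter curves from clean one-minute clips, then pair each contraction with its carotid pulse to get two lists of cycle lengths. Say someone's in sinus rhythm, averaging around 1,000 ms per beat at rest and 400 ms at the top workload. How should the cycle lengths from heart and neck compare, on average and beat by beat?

I'll follow one beat as the artery experiences it. The ventricle contracts, the valve opens, and a pressure wave stretches the carotid roughly a tenth of a second after contraction begins. In sinus rhythm every beat delivers one pulse. As the rider works harder, that delay shortens, but it changes gradually, so neighbouring beats differ by only a few milliseconds. The artery keeps the heart's rhythm throughout each clip.

Could reading the patches in turn distort that? At 20 fps each, the neck frame follows the heart frame by about 25 ms. That would matter for an absolute transit time, but a cycle length subtracts two times from the same patch, so the fixed offset cancels. It would have to vary by tens of milliseconds between beats to matter, which a hardware-timed sequence won't do. The 2,560 lines per second also allow about 390 µs each, enough for echoes from cardiac depths.

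Then I think about the 50 ms between frames, which gives twenty samples per beat at rest and eight at peak. That is enough to identify every beat, but picking the nearest frame rounds each landmark. Assuming independent rounding, I get a rough scatter of 30 ms between paired cycle lengths, or 3% at rest and 7% at peak. These errors largely cancel across consecutive beats, so they barely touch the mean.

I expect both lists to average about 1,000 ms at rest and 400 ms at top workload, agreeing within a few milliseconds over a minute. Beat by beat, they should scatter around equality, usually matching or differing by one frame, and occasionally by two. At peak, true variability is smaller than a frame, so correlation within a clip may look weak despite good agreement. I'd go ahead, interpolate a consistent landmark on each curve and report the paired differences.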